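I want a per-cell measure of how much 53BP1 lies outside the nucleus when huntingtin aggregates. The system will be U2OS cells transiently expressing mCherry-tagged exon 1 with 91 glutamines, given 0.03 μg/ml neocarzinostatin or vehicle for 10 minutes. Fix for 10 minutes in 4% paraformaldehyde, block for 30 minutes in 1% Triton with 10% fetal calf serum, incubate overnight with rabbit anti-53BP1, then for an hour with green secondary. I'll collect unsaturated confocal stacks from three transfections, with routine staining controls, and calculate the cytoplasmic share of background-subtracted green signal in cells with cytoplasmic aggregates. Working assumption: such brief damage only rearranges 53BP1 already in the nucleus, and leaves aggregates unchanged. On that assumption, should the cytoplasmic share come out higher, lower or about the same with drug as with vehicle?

Neocarzinostatin makes DNA breaks, and 53BP1 gathers at them from the surrounding nucleoplasm. In an unsaturated stack covering the whole cell, that concentrates green signal into foci while leaving the nuclear sum roughly unchanged. Fixation precedes Triton, so soluble 53BP1 is largely retained along with the chromatin-bound pool.

The antibody might stick to aggregated polyglutamine, which would inflate the cytoplasmic share. To create a drug effect, however, that sticking would have to differ between treatments. With unchanged aggregates and identical staining, it adds the same signal to both. It bears on whether green aggregates really contain 53BP1, but does not alter this comparison.

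The cytoplasmic share should therefore be about the same with drug as with vehicle. On the working assumption, nothing crosses the nuclear envelope, so neither the cytoplasmic signal nor the whole-cell total changes. Treated nuclei may look more punctate, while the per-cell shares should overlap, with the three transfection means differing only by ordinary scatter.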